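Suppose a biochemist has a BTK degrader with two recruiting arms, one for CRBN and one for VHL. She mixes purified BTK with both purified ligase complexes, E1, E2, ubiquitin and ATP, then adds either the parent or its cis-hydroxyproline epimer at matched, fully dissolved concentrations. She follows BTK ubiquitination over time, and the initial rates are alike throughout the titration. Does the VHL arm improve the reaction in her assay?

You may remember that this pair of compounds can mislead us in living cells. There, the epimer may enter or accumulate more readily, and the higher internal dose drives its CRBN arm hard enough to conceal what was lost. That is why cellular work calls for the same parent molecule in normal and VHL-deleted cells, together with live and lysed engagement measurements.

Now ask where her reaction takes place. Everything is in one solution. With no membrane to cross and no compartment to fill, the enzymes see the same concentration of either compound. The direct comparison is therefore fair.

So we proceed in the ordinary way. Take slopes from the linear part of each time course, plot them against concentration, and compare the curves within replicate error. Provided her routine positive controls show that both ligases are active, matching curves mean that VHL recruitment gives no detectable gain in ubiquitination rate under these conditions. She can write exactly that, stating the enzyme concentrations she used. What happens in a cell is a separate question.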